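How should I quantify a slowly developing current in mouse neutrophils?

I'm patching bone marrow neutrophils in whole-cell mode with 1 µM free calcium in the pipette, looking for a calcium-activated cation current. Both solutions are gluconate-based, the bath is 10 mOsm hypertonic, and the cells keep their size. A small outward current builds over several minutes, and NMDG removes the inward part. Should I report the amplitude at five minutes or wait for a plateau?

Either number could credit your cation channel with current carried by anions. Whole-cell dialysis turns on LRRC8A channels over those same minutes, even in shrinking neutrophils, and gluconate is roughly 0.16 times as permeant as chloride. Your NMDG test identifies only the inward component.

Repeat the recordings with 100 µM NPPB present from the start. Check that it spares your channel, ideally in amphotericin perforated patch. That configuration avoids the anion current, but you would need another way to raise calcium.

Keep the gluconate, and hold pipette ionic strength around 150 mM, since lowering it boosts the contaminant. Use 100 µM free Zn²⁺ against proton current, adding extra zinc and calcium to cover binding by gluconate.

Late in a recording, swap external gluconate for chloride, with free divalents matched and junction potentials corrected. If outward current climbs, block is incomplete. Do run this check, because support for needing NPPB in gluconate is only qualitative. Once the residual is negligible, measure whatever remains at a fixed time after break-in.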